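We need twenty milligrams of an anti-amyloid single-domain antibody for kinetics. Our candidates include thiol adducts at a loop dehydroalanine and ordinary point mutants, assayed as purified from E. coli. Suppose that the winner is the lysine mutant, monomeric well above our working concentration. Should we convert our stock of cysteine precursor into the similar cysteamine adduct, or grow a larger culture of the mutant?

Self-association is the usual fear when scaling up an antibody, but yours would be monomeric over the range you need. I also looked for a change of manufacturing route between discovery and supply, since that can remove a hidden source of activity. When a cysteamine adduct is the hit, encoded lysine may lose the improvement, possibly because the chemistry creates a D epimer or alters the loop.

For that to happen, though, the gain must have arisen in chemically modified protein. Your winner would have come straight from translation, with no dehydroalanine stage. Expressing more gives you the very molecule that you assayed, and there is no chemical contribution to lose.

Grow the larger culture, purify the mutant as before, and begin the kinetics after your routine quality checks. You need no comparison with the adduct.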